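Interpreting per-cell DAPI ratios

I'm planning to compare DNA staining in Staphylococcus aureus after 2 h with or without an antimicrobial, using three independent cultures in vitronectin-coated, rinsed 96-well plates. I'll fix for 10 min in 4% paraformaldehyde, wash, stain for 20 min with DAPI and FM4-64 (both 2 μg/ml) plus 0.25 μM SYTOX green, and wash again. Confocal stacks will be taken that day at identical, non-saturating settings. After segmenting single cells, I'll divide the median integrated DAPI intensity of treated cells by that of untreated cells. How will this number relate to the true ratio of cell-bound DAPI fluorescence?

I start with what the detector counts: blue emission under violet or ultraviolet excitation, summed within each cell outline. Most of that should come from DAPI bound to DNA, which is much brighter than free dye. SYTOX green and FM4-64 emit at longer wavelengths and should contribute little with ordinary filters and sequential acquisition.

Could the vitronectin hold dye or glow enough to matter? An added background would pull the ratio towards one. For illustration, a background equal to a quarter of the untreated signal would turn a true ratio of 0.50 into 0.60. But a rinsed coating is a very thin protein layer with no comparable DAPI binding sites, whereas each bacterium packs millions of base pairs into about a micrometre. The final wash removes free dye, and segmentation excludes nearly all the well surface. If the cells had bound no DAPI, I would expect almost dark outlines, so I can't see the coating supplying anything like that background. Cell-free areas in the same stacks will show its level directly.

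I also wonder whether SYTOX green could hide signal by competing with DAPI or accepting its excitation energy, particularly if treated cells admit more of it. Fixation probably narrows that permeability difference, and DAPI is in roughly twentyfold or greater molar excess, although neither excludes some quenching. However, any such dimming would be a real change in cell-bound fluorescence, which the microscope would report correctly. It would matter for inferring DNA content, which is a further claim than the one being made.

I therefore expect the number to track the true ratio of median cell-bound DAPI fluorescence closely, with no appreciable bias in either direction. With routine background subtraction and stacks covering whole cells, a result of 0.7 means that the typical treated cell has about 30% less DAPI fluorescence.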